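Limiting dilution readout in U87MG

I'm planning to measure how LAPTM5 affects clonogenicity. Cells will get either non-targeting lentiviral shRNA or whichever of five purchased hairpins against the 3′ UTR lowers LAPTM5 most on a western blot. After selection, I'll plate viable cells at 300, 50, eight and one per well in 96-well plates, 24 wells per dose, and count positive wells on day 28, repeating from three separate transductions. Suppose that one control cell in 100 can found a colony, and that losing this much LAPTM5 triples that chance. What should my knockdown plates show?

If cells found colonies independently, the chance that a well is positive is approximately 1 − exp(−nf), where n is the average number plated and f is the founding frequency. With f at 0.01, controls should give about 23, 9, 2 and 0 positive wells out of 24 at 300, 50, eight and one cell per well. Tripling f does not triple every count, because a well with several founders still scores only once.

The hairpin could also silence other genes, and three transductions would reproduce that effect faithfully. To erase the predicted difference, however, it would have to cut founding efficiency by about two thirds. Some hairpins are that toxic, but nothing here suggests this one is, and it was chosen for protein depletion rather than for its colony phenotype. This possibility matters for attributing an observed difference to LAPTM5, which a second effective hairpin or rescue with a coding sequence lacking the 3′ UTR would address. It gives no reason to shift the forecast.

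Handling has side effects too. Virus, selection drug and detachment can stress cells, but both arms receive them and viable cells are counted afterwards. Four weeks of evaporation can concentrate the medium, especially in edge wells. That would need to kill colonies preferentially in one arm, or widely in both, to obscure a threefold difference, which is unlikely with humidified plates, ordinary feeding and matched layouts.

The knockdown plates should therefore show about 24 of 24 positive wells at 300 cells, 19 at 50 cells, five at eight cells, and zero or one at one cell. Scatter of roughly two wells is expected at the middle doses, which carry most of the information. A single-hit fit across all doses should return about one founder in 33 cells, against one in 100 for controls.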